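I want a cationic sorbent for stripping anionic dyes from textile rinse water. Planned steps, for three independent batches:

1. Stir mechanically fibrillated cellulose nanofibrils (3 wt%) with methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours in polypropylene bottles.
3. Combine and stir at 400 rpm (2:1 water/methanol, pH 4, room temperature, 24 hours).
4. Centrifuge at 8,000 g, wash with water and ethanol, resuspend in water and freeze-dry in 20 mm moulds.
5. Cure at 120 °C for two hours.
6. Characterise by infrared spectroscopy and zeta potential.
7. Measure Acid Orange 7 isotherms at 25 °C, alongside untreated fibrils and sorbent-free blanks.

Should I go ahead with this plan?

The sorbent's capacity depends on how much quaternary ammonium silane remains on the fibrils. Hydrolysis converts its methoxy groups to silanols, and polypropylene avoids the loss to vessel walls expected with glass. Some self-condensation is inevitable, but pH 4 keeps it relatively slow during mixing, and the reagent is in excess. Neither loss looks decisive.

Attachment is less secure. In a mostly aqueous mixture at room temperature, silanols form few lasting bonds with cellulose. The silane is held largely by hydrogen bonding, association between its octadecyl chains and attraction to the sparse negative charges on mechanically fibrillated material. Condensation into an anchored network occurs mainly during drying and heating. Step 4, however, washes with ethanol, a good solvent for the silane and its small oligomers, before that fixation. Much of the reagent could leave in the supernatant, and curing can fix only what remains.

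The planned characterisation might not reveal this loss. A thin residual coating can give alkyl infrared bands and a positive zeta potential while providing little capacity, and siloxane bands overlap the strong carbon–oxygen bands of cellulose. Thermal damage is a smaller concern, as both components should largely tolerate two hours at 120 °C.

Washing is still necessary, because loose cationic silane could leach and precipitate Acid Orange 7, which would be counted as adsorption. Neither untreated fibrils nor sorbent-free blanks would expose that effect.

The plan should therefore go ahead with one change of order: centrifuge, resuspend in water, freeze-dry and cure, and only then wash thoroughly with ethanol and water, drying again before weighing. As a precaution, soak the finished sorbent in dye-free water and mix the separated liquid with dye, checking for cloudiness or altered absorbance. It is fairly likely that the original order would reduce loading, although the size of that loss is uncertain.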